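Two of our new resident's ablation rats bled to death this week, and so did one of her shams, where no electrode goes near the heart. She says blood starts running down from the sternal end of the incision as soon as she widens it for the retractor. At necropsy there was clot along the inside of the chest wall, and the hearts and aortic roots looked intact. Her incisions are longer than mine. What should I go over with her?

She is almost certainly cutting or tearing the internal thoracic artery, which runs inside the chest wall a millimeter or two from the sternal edge. The sham death, timing and clot all fit, so leave the ablation settings alone.

Pause her survival surgeries and go over these points:

1. Show her the vessel on a cadaver, then have her mark a medial limit about 4 to 5 mm from the sternum. Any extension should go laterally.

2. Watch her retract, because spreading can tear the incision into the artery even when the cut stops short. She should use a small retractor, seat it laterally and open it gradually.

3. Ask why she needs the extra length. The wrong interspace or poor positioning may be spoiling her view, so count ribs together.

4. Rehearse the rescue. She should ease the retractor, press the vessel against the chest wall with a cotton swab, then cauterize or ligate both sides, since both ends bleed. Keep a 5-0 or 6-0 suture and warm saline ready.

5. Have her inspect that corner with the retractor released before closing, because tension can hide a leak.

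Watching one terminal procedure should show whether the scissors or the retractor is responsible. Then supervise her next few survival cases, and report the deaths and retraining to your veterinarian.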